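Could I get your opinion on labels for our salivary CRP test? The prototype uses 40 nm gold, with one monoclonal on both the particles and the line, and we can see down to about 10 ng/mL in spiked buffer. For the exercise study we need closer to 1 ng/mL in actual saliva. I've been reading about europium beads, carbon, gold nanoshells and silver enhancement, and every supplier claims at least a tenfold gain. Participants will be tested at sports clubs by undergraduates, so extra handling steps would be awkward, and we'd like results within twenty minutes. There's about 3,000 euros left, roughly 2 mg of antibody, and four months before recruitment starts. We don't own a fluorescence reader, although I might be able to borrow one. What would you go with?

I'd go with europium beads, provided you can secure the reader for the whole study. They offer your best chance of 1 ng/mL without extra steps, and give you numbers for comparing participants. Saliva will probably cost some sensitivity, so you may need more than a tenfold gain.

1. Confirm this week that the reader takes strips and suits europium, with excitation near 365 nm and emission near 615 nm.
2. Before ordering, retune your gold. CRP is a pentamer, so one monoclonal can work, but excess detector may mask the capture sites. Some assays need less and others more, so cross 0.5 to 2 times the minimum salt-stable antibody loading with OD 0.5 to 8 at a fixed volume, using weak saliva positives and blanks. This may narrow the gap cheaply.
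3. Couple 200 to 300 nm carboxyl beads using EDC/sulfo-NHS, starting at 50 µg of antibody per mg, and titrate loading and bead amount both ways too. Small batches will leave most of your antibody for striping.
4. Use real saliva immediately, diluted about 1:2 in buffer with BSA and Tween 20. Check recovery from your collection device, and compare with a salivary ELISA.
5. Decide by week six, keeping half the money for production and validation.

Without a dependable reader, I'd choose gold nanoshells and photograph the strips in a light box, although 1 ng/mL is less certain. Carbon is cheaper but less likely to close the gap, and silver adds the handling you want to avoid.

Collect before drinking, as far as your design allows, and freeze spare saliva so an ELISA can rescue the study.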